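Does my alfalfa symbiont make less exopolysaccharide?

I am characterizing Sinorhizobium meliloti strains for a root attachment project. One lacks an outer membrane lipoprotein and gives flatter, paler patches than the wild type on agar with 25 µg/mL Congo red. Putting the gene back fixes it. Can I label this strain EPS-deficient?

Not yet. That much Congo red can inhibit envelope mutants, leaving fewer cells to stain, and putting the gene back would cure that too. Plate serial dilutions with and without dye in triplicate. For each strain, divide the viable count per mL on dye by the count on plain agar. Also stain separately with calcofluor white and trypan blue at levels permitting comparable growth, using an EPS-negative control to check that each works in your species. A lower ratio than the wild type's, with normal staining, supports dye sensitivity without detectable EPS loss.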